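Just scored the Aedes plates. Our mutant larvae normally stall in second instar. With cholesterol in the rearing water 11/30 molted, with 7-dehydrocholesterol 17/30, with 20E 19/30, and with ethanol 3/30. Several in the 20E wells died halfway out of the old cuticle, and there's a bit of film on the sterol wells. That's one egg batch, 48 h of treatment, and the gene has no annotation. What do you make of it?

It looks like a real rescue, and my best guess is that the mutants make too little ecdysteroid. Molting rose from 10% to 63% with 20E, so they can respond to hormone. Both sterols helping could mean limited sterol supply or a weak early step, but extra substrate can also buy one molt from a broadly weakened pathway in Drosophila, and might here. You can't place the block yet, because you've scored only one molt, 17/30 versus 11/30 is within sampling noise and the film makes the doses uncertain.

The half-shed deaths fit continuous or excessive 20E, since hormone must fall for ecdysis to finish. The film is probably precipitated sterol, though it could be microbial.

For the next round:

1. Repeat with three egg batches and several wells per treatment, including wild type or siblings. Larvae sharing a well aren't independent replicates.
2. Try 20E at your current dose, a third and a tenth, plus a 6 to 12 hour pulse and washout. Score initiated and completed molts separately.
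3. Mix the sterols into the food, renew daily and shield 7-dehydrocholesterol from light. Check the film for crystals, since surface films can hinder breathing.
4. Follow survivors beyond 48 h to separate delay from arrest, and compare the furthest stage reached on each sterol with that on a tolerated 20E dose.

If it repeats, measure ecdysteroids in stage-matched larvae before the stall and confirm with a second allele. Meanwhile, a Drosophila ortholog search and a predicted structure search may suggest a function.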